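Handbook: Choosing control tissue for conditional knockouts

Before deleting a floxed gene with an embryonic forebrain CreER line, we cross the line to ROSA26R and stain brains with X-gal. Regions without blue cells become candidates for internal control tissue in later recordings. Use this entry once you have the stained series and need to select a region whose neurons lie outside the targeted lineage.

1. Keep the choice provisional. Staining requires both recombination and continued lacZ expression, so an unstained region may contain descendants.

2. Investigate the driver before anything else, because ROSA26R can label most adult forebrain neurons. Establish that Cre acts before your candidate region's neurons are generated, compare tamoxifen on consecutive days, and remove any neomycin cassette from the driver, as it can weaken labeling.

3. Set up a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, because your control depends on absence. Some Fgf8-CreER and Fgf17-CreER neurons apparently escape ROSA26R detection even at E18.5. This observation is qualitative and unexplained, and other labs' experience is mixed, so find out whether it applies to your line.

4. Compare equivalent sections at one age after the same dosing, so that only the reporter differs. Judge neurons only, since Tau does not show progenitors. Reject any candidate labeled by either reporter.

5. Record surviving candidates as having no detected contribution, listing driver, timing and reporters. Confirm that your gene is intact there, since floxed alleles can recombine with different efficiencies.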